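A signal that survives leaving its source can be credited to the wrong thing. That links today's two readings.

In liposome selections, an enzyme makes a nucleotide needed to copy its own gene, so copying should identify working enzymes. But useless genes in nearby liposomes multiply as well, probably because the nucleotide seeps through the membranes. Cholesterol in the membrane partly helps.

In PET cell tracking, radioactive metal escapes from dying cells and collects in bone, where it is counted as cells that have settled there. A metal-binding drug gets much of it excreted.

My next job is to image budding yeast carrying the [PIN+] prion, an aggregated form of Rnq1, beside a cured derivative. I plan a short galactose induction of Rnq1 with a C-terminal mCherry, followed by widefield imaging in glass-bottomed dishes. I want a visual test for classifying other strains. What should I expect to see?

My readout also relies on signal and source staying together. If the fusion is cut, glowing fragments would be my escaped metal or nucleotide, and the cytoplasm my falsely labelled bone. I might see fewer foci than expected, and later miss carriers.

For Rnq1 I can only suspect this. With Sup35NM-mCherry, though, known [PSI+] strains usually appear diffuse, probably through cleavage, so diffuseness doesn't establish [psi-]. No way of stopping the escape is known there: neither deleting PEP4 nor adding MG132 restores foci, whereas switching to GFP or TagRFP-T reveals them. I'll therefore run Rnq1-GFP alongside, and trust negatives only from a construct that clearly separates my known carrier from its cured derivative.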